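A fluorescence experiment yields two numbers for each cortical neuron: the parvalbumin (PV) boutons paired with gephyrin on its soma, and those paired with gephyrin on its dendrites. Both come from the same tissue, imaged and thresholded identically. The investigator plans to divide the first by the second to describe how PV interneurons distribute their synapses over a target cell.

Each count arises from real synapses passing through a filter: they are recorded only if their marker is visible. Let S and D be the true somatic and dendritic numbers, and s and d the fractions missed. Ignoring false positives,

observed ratio = (S/D) × (1 − s)/(1 − d).

The losses cancel only when s equals d, which identical imaging cannot ensure. For gephyrin, s is around a fifth to a third and d is near a tenth, leaving the ratio about 10–25% low. These values rest on few animals and should not be borrowed as corrections.

The equation suggests two actions. First, replace the uneven filter. Identify synapses as contacting PV boutons that contain synapsin and appose GABA-A receptor α1 on the target's surface, whatever their gephyrin status.

Second, measure s and d for the new rule, since α1 may also miss synapses. Use independently identified synapses in each compartment, preferably from electron microscopy. Subtract chance appositions, estimated by displacing the receptor channel, to obtain net counts. Then

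S/D = (net somatic count/net dendritic count) × (1 − d)/(1 − s).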